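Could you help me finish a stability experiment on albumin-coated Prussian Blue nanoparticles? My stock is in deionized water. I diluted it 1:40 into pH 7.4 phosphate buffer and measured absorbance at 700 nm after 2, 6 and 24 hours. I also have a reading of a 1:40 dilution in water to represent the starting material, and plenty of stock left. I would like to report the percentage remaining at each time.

Rerun the series with a starting reading taken in the phosphate buffer. At pH 7.4, the absorption band moves to shorter wavelengths and loses roughly a fifth of its height within seconds. Acid reverses this change, so it is not decomposition, but dividing by your water reading would count it as loss at every time point.

1. Bring the buffer to assay temperature and blank with it.
2. Add stock at 1:40, mix, and read within a minute. That is the 100% value for that replicate.
3. Take the later readings at the same wavelength. Your 700 nm setting is fine.
4. Calculate percent remaining as 100 × A(buffer, t) / A(buffer, 0), using blank-corrected values.
5. Confirm that the pH has held steady.

Real breakdown takes hours, so the prompt reading misses little. Check this with several readings in the first few minutes, and extrapolate back to mixing if they fall quickly. Avoid rescuing the old series with a fixed 20% correction, since the step may differ for your formulation. Keep the water dilution as a separate stability control.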